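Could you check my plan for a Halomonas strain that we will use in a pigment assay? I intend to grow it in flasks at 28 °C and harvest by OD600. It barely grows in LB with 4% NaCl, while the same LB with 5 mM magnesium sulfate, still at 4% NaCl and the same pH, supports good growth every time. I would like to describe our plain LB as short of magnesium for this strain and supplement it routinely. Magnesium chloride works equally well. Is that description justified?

Yes, it is. The time to doubt a nutritional explanation is when the only evidence is that a Halomonas grows in Marine Broth and fails in LB at its recommended NaCl. Such failures mostly involve strains listed at 5% or less, and about three quarters of those low-salt failures disappear when NaCl alone is raised to 8%.

Your evidence is direct. A small magnesium addition reproducibly restores growth while NaCl and pH stay fixed, and it works with either salt. Restoring growth by adding the component is exactly what justifies calling it a shortage, so you have no need to move to 8% NaCl.

Make your LB with 10 g tryptone, 5 g yeast extract and 40 g total NaCl per litre, plus 5 mM magnesium sulfate, at your usual pH. Preculture in that medium at 28 °C, then start the assay flasks at OD600 0.05 against a supplemented blank. Report that the strain needs added magnesium in LB at 4% NaCl, and go ahead with the pigment assay.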